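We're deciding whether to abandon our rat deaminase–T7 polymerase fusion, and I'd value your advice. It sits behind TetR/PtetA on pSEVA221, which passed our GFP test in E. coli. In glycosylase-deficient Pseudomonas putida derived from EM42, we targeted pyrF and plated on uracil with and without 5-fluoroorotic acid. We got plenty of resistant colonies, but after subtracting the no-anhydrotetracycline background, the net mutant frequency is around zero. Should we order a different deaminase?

Your subtraction may have removed the activity you wanted to measure. In this host, that cassette can be essentially on without anhydrotetracycline, low copy number notwithstanding. With induction around 1-fold, even a good enzyme would give a net value of zero.

First, repeat the plating with empty-vector and polymerase-only strains in the same repair background. For each, divide counts on uracil plus 5-fluoroorotic acid by counts on uracil alone, correcting for dilution. Judge the fusion against polymerase alone, which can itself raise resistance severalfold.

Second, put your exact GFP cassette and backbone into this strain. Tet results vary between labs, even under the same cassette name, and this failure is thinly documented. Collect cytometry medians in both species at zero, one and two hours, with zero and full inducer. If (induced − empty)/(uninduced − empty) is about one and both samples are bright, expression is constitutive.

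Keep the deaminase if it beats polymerase alone and sequencing confirms the expected target mutations. If you also need timing, rework the regulator.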